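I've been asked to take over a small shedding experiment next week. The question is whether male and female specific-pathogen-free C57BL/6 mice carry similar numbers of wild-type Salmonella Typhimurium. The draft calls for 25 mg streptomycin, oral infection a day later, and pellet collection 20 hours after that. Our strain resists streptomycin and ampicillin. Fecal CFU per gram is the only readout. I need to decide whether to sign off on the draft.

I should keep the streptomycin. The time to worry is when an experiment needs early colitis, particularly from a SPI-2 mutant, because streptomycin can then give heavy colonization with little inflammation. Ampicillin would be my choice for that job.

Here I am only counting wild-type bacteria at 20 hours, and either drug gives comparably dense loads by then. Ampicillin would add some inflammation, but inflammation is no part of my readout. I'll give both sexes the same pretreatment and approve the draft as written.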